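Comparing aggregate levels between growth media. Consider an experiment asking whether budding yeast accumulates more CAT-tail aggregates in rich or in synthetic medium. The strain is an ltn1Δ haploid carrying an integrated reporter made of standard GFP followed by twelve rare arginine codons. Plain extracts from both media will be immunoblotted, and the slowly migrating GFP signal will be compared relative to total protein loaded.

The standard reporter is appropriate here because the strain lacks Ltn1. That ligase normally ubiquitylates stalled chains on their lysines and so marks them for degradation. In its absence the chains persist, and the alanine-threonine tails added by Rqc2 drive aggregation that is visible in plain extracts.

Special reporter designs become relevant when quality control is intact. In such cells, even a lysine-free reporter can acquire tails without showing aggregates. That difficulty does not arise in a deletion strain, so the GFP can keep both its lysines and its stall signal.

Harvest the cultures at matching growth stages. Clear the lysates gently, for example for five minutes at 1,000 g, because aggregates pellet at 16,000 g. Boil in SDS and blot right up to the wells. Include a construct that stops before the stall and an ltn1Δ rqc2Δ strain, both of which should lack the aggregate smear. Then quantify the smear near the wells, normalize it to loading, and compare the two media using the existing reporter.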